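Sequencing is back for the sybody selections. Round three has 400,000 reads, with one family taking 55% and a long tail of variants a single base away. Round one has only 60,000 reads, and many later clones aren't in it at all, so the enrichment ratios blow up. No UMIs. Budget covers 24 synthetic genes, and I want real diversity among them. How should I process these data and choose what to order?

I'd collapse the reads into families and choose mainly on round three abundance and diversity. Round one is too shallow for reliable ratios, so absence there means little.

- Merge pairs, filter to at most one expected error per read, and remove frameshifts and stops.
- Denoise with UNOISE or DADA2. The single-base tail is probably mostly PCR and sequencing error, so keep a variant only if it stands well above comparable neighbours.
- Separate the concave, loop and convex designs, then cluster on all three CDRs together, starting around 80% amino acid identity.
- Remove likely chimeras, which combine CDRs from more abundant parents.
- Calculate family enrichment with a pseudocount of one and normalise for depth, using it only to break ties.

Order two genes from the dominant family (one if there is no convincing variant), one from each of the next 14 families, and eight from rarer families with distinct CDR3s or underrepresented scaffolds. Require roughly 20 reads or more, and take each family's commonest observed sequence. Between similar candidates, avoid extra cysteines and very hydrophobic CDRs, and drop anything also found against unrelated targets.

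If you still have round two DNA, sequencing it would give a better baseline. Once you have protein, compete the hits against the dominant sybody, since different sequences can share an epitope.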